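A ligand lies flipped in a computer model of its receptor. A filter requiring the crystal pose rejects that model, although it may be the best at picking out active drugs, possibly because its pocket fits other compounds better.

Likewise, some Listeria strains living in food plants yield a DNA fingerprint with only one of two standard enzymes. Insisting on both erases these residents from the survey. Rules modelled on typical cases systematically miss atypical ones.

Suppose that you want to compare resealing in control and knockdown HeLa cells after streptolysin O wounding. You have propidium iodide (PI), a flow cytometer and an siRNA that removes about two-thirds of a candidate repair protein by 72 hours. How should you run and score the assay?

Partial depletion could produce failures too faint for the customary boundary.

| Case | Requirement | What is missed |
|---|---|---|
| Models | Crystal pose | Useful odd pockets |
| Listeria | Two fingerprints | Resident strains |
| Repair | PI above the valley between peaks | Slightly leaky cells |

Calling those cells repaired would make the protein seem unnecessary. The evidence comes from fibroblasts and is mixed across laboratories, so check in HeLa cells by overlaying histograms for a right-shifted dim peak or intermediate population.

Fix your gate at the 99th percentile of live no-toxin cells. Because one mild dose with five minutes' recovery can also mask defects, titrate from 50–300 ng/ml and allow one to two minutes of repair before chilling and staining. Confirm comparable wounding without calcium.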